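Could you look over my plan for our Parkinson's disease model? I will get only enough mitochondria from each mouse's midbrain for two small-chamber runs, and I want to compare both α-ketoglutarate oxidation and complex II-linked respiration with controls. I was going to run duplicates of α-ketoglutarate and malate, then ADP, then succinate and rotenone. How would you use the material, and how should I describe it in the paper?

Most people would stack everything into one sequence and trust rotenone to separate the steps. In mouse brain mitochondria, though, starting with α-ketoglutarate/malate depresses the succinate rate by about 40% or more against glutamate/malate, and can obscure a difference between groups.

You can safely write that you separated the substrates because α-ketoglutarate lowers subsequent succinate respiration. Naming oxaloacetate build-up as the cause would go too far, since competition for succinate transport is also possible.

Spend one run on α-ketoglutarate oxidation. Start the other with glutamate/malate, add ADP, succinate and rotenone, and take complex II-linked respiration from that run.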